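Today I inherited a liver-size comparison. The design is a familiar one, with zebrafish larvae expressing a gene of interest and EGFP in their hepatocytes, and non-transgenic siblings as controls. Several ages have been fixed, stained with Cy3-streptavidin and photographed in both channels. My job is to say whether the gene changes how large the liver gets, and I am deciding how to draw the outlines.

Streptavidin staining depends on hepatocytes' own biotin, so it can disappear in just the perturbed group. I could mistake an unstained liver for a missing one.

I will look for EGFP-positive liver without Cy3 at each age. If I find any, I will trace both labels independently in younger transgenics that still show both. Provided the areas match closely, I will measure all transgenics by EGFP and all siblings by Cy3. A mismatch means using sections. Early agreement proves nothing about older fish, so I will check several anatomically.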